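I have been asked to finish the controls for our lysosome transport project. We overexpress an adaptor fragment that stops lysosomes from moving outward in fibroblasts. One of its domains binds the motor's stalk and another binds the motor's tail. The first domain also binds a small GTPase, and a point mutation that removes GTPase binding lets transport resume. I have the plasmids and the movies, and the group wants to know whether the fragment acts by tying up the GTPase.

Most people would start by checking that the mutant still pulls down the whole motor. But what would I see if the mutation had also ruined stalk binding? The tail contact could give me a perfectly good band, and I would wrongly call the mutant selective.

So I need three versions of the motor: whole, lacking the tail site, and lacking the stalk site. I will test each against wild-type and mutant fragment, with inputs alongside. The version lacking the tail site matters most, because it forces binding through the domain we mutated. Wild type must bind it for the comparison to count. I will use the plasmids from the movies, because the isolated domain might tolerate a change that the longer fragment does not.

If both contacts hold, I can reasonably link inhibition to GTPase binding, although sequestration would need its own test. If stalk binding goes too, I will report that either or both may be required. Disabling the fragment's tail-binding site would then tell me whether the surviving contact is even needed for inhibition.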